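Anyone grafting polymer onto dissolved cellulose might suppose that a mixture which still pours contains no gel. It can actually be full of crosslinked particles. Precipitating the cellulose locks them in, and infrared analysis counts them as grafts unless they were first spun and filtered out. In general, surviving a wash does not identify a material, and the unintended survivor may supply most of the signal.

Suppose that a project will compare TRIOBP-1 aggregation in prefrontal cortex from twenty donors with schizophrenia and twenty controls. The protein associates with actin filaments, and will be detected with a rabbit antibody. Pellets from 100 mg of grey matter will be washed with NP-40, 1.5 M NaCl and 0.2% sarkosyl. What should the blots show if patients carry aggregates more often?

This plan also identifies a substance by its persistence, so anything equally persistent adds to the estimate. Aggregates stand where the grafts did, and normal TRIOBP-1 on undissolved actin probably stands where the particles did. The chemistry example cannot tell us the group difference. Limited evidence for this protein indicates that patient bands can be about half as strong, inviting a false claim of reduced aggregation.

Treat mild pellets as possibly dominated by functional protein, and decide aggregation from a stringent fraction, prepared at 0–4 °C in 50 mM HEPES, pH 7.5.

1. Extract twice with 0.5% Triton, pelleting at 20,000 × g for 20 minutes.
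2. Wash twice in 1.6 M sucrose with Triton. From here, spin at 130,000 × g for 45 minutes.
3. Incubate for 16 hours in 1 M NaCl, 40 units/mL DNase I, 20 mM MgCl₂ and 30 mM CaCl₂. Wash without DNase.
4. Wash twice in 0.5% sarkosyl.
5. Before comparing donors, confirm that actin is undetectable and a known aggregate remains.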